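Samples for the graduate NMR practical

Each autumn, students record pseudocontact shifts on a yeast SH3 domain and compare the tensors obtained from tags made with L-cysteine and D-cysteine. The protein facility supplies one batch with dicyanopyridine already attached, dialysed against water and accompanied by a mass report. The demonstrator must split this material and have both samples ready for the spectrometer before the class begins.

1. **Put salt back into both portions.** Use 300 mM NaCl with 50 mM Tris-HCl, pH 7.5. Without salt, dilute cysteine can leave both nitriles untouched all night, despite its speed with related cyanopyridines.
2. **Supply the appropriate cysteine enantiomer at 0.5 M.** Salt with only 10 mM cysteine generally yields half a binding site. Include 10 mM TCEP against cystine precipitation, and ensure that the final mixture has 50 µM protein and the same salt, buffer and pH as above.
3. Keep both tubes at 25 °C for half an hour, which normally completes the two condensations.
4. Accept each sample only when it weighs 335 Da more than untagged protein. An excess of 231 Da signals one condensation, so review steps 1 and 2. How strongly salt acts on different proteins is not established.
5. Desalt accepted samples into NMR buffer, since the salt has now done its job.
6. Load roughly 0.6 lanthanoid ions per tag. Count the tag's 6850 M⁻¹ cm⁻¹ when reading concentration at 280 nm, or you will overdose the metal.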